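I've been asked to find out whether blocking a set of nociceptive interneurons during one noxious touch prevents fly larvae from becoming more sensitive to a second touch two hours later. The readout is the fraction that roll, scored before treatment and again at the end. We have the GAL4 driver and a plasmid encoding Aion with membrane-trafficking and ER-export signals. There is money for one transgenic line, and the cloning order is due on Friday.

Sensitisation is a change from normal, so these neurons must work both before and after the block. Our strongest vector could spoil that. The trafficking signals deliver Aion to the surface more efficiently, so less expression is needed, and 20×UAS can impair nociception before any activating light. I might then blame absent sensitisation on the temporary block when the circuit was never healthy.

I'll therefore order 5×UAS, in pUAST-attB at attP2, omitting Syn21 as a precaution. Evidence for the defect is limited to one opsin in one circuit, so I must check my own line.

First I'll compare dark-reared, retinal-fed larvae with parental and no-retinal controls. If they differ, I'll exclude light leaks and lower expression. I'll raise it only if the baseline is normal and silencing is inadequate.

Next I'll try 460 nm at 0.08 mW/cm² for 30 seconds, checking suppression in one group and recovery after 595 nm at 7 mW/cm² in another. The sensitisation experiment starts once baseline, suppression and recovery all pass.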